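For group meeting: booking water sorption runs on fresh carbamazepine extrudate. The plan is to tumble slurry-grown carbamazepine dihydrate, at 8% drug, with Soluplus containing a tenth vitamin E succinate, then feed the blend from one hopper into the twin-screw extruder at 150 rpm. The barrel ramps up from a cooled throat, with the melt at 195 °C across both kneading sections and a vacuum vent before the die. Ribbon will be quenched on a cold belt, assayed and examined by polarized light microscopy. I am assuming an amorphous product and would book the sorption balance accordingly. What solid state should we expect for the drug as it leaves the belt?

What happens to the dihydrate first? It loses its water as the barrel warms. The crystals are about 13% water, so at this loading they release only about 1% of the blend mass. Could steam travel backward and cake the feed? A little might, but the amount is small and the vent gives it an exit. I expect anhydrous drug to reach the kneading sections.

Could those crystals survive? Dehydration and heating can produce form I, which melts near 190 °C. That would worry me in a cooler process. Here the melt itself is at 195 °C through both kneading sections. The margin is slim, but the drug also dissolves in hot Soluplus below its melting point, and 8% is a light load. The starting crystal form should be erased.

Can the drug leave or change? Some could sublime at the vent or degrade to iminostilbene. A short residence time should limit both, and the planned assay would reveal a meaningful loss. Neither would make the remaining drug crystalline. Segregation in the hopper could shift the local content, but hardly enough to saturate the melt.

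Does anything come back out on cooling? Vitamin E succinate should lower the glass transition and increase mobility. Still, the drug is dilute, most of the water has been vented, and the belt leaves very little time for nucleation. Crystallization during a long humid exposure is possible, but that comes after the point you are asking about.

I expect amorphous carbamazepine, molecularly dispersed in the matrix, with no drug crystals under polarized light. I am fairly confident of that. Book the sorption balance as planned.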